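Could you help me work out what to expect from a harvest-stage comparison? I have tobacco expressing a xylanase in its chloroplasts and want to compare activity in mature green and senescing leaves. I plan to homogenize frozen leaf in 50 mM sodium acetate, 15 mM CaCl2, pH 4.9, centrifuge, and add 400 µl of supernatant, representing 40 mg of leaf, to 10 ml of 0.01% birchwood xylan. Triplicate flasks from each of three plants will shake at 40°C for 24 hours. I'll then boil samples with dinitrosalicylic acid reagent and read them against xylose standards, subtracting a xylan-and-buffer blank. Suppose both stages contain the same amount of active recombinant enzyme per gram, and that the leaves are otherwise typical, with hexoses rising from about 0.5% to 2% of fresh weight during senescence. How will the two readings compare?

Let's start with what goes into each flask. Ten millilitres of 0.01% xylan is only 1 mg of substrate. The extract represents 40 mg of leaf, so it brings about 0.2 mg of hexose from green tissue and 0.8 mg from senescing tissue. Dinitrosalicylic acid responds to glucose and fructose as well as xylose, and our xylan-and-buffer blank subtracts none of that leaf sugar.

Now we can set this beside the real product. An endoxylanase mostly leaves short oligosaccharides, each with one reducing end, so 1 mg of xylan might yield roughly 0.3 mg of xylose equivalents. Adding the leaf sugar gives about 0.5 mg for green leaves and 1.1 mg for senescing ones. Even complete conversion to monomers would give roughly 1.3 against 1.9 mg. Leaf invertase could add more background by splitting sucrose at this pH.

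We also have to ask whether the product reflects the amount of enzyme. With reasonable chloroplast expression, 40 mg of leaf supplies micrograms to tens of micrograms of xylanase, probably enough to exhaust the accessible substrate long before 24 hours. We would then be reading a plateau that hides real differences in activity. Our totals are also only about 0.05 and 0.1 mg/ml, near the bottom of this reagent's useful range, so the exact ratio will be shaky.

We should therefore expect the senescing sample to read roughly twice as high despite identical enzyme content, with the excess coming from leaf sugar. To compare activity, we should desalt the extracts and subtract a matched extract-without-xylan blank for each, alongside the substrate blank. We should also raise the xylan to about 1% and measure initial rates over roughly 5 to 30 minutes with diluted extract. The two stages should then agree.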